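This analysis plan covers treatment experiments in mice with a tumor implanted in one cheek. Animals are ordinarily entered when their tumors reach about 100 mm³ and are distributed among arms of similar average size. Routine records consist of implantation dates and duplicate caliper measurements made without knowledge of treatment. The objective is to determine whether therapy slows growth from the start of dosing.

Calipers placed around a small cheek tumor also measure the muscle containing it, so a value near 100 mm³ may reflect almost no disease. This bias survives duplication and blinding. It can admit tumor-free animals, hide unequal groups, and understate relative growth severalfold. Caliper baselines will therefore not determine entry, strata or ratios.

**Measurement.** Every mouse will undergo non-contrast cone-beam CT with 0.2 mm voxels before allocation and during follow-up. Software will locate teeth and bone by thresholding, straighten the head, and register it to its reflection. It will subtract healthy-side tissue, filter the resulting excess-thickness map, and total the volume with correction for warped voxel sizes. This requires an unaffected opposite cheek.

**Quality control.** We will review all overlays and estimate repeatability by repositioning and rescanning a subset. Blind measurements of tumor-free cheeks will establish detection floors for both instruments.

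**Allocation.** The entry size will be chosen anew, above the CT floor, since tumors may reach 100 mm³ considerably later on scans than by calipers. Randomization will use blocks of CT volume.

**Analysis.** Arms will be compared on follow-up CT volume divided by baseline CT volume, provided baselines comfortably exceed rescan error. Differences between the instruments will be plotted against size across all sessions, because agreement on one day may not last.

**Contingency.** If scanning is unavailable, all mice will be randomized on a predetermined day after implantation. The outcome will be later absolute volume or time to a large threshold within humane limits. We will calculate no fold-changes and exclude no animal for a small reading. Measurers will see neither assignments nor previous values.

**Limitations.** Support for this approach comes from few tumor models. CT appears more repeatable, but its absolute accuracy is unconfirmed, and the contingency rests on reasoning alone. We will report our own floors and rescan errors.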